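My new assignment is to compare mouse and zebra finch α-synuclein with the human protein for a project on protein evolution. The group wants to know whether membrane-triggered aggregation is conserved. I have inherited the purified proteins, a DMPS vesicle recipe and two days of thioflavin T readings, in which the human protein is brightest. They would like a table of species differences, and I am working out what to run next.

Two days can't support that table. On DMPS, single substitutions in the human protein can produce 200–300 h of silence or intermediate plateaus, followed by signals around fifty times that of wild type. I don't know whether other species behave similarly, and those timings rest on one laboratory's work. I therefore need a long pilot, with the last transition of the slowest protein setting the length of later runs.

First, I'll secure the reader for 600 h, sampling every 20 minutes, and commit to 400 h however dull things look. Wells will hold 100 μM protein, 200 μM DMPS as 30–40 nm vesicles and 50 μM dye in 20 mM phosphate, pH 6.5, unshaken at 30 °C. I'll use nonbinding plates, foil and 0.01% sodium azide.

Second, I'll fix the gain with the human wild-type plateau under 1% of the detector's limit. A saturated trace would fool me into thinking it had finished.

Third, I'll collect a time-zero circular dichroism spectrum and fill extra wells for spectroscopy and electron microscopy at 200, 400 and 600 h. Fibrils can broaden and acquire β-sheet without getting brighter.

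Fourth, I'll consider stopping beyond 400 h only once all three proteins have climbed and levelled. My working criterion, which is unvalidated, is that each well's 12 h medians over the preceding 100 h span less than 5% of its whole rise. Another climb restarts the count. At 600 h, I'll continue or record unfinished wells as still rising or not detected.

Fifth, I'll view individual curves logarithmically, tabulate every transition's midpoint and height, and compare species at several identical times.

Sixth, I'll judge any late increase by whether it recurs with independently purified protein, strengthens the β-sheet band near 218 nm and comes with visible fibrils. If the group wants amounts, I'll assay the protein left in solution, since different fibril forms may light up very differently.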